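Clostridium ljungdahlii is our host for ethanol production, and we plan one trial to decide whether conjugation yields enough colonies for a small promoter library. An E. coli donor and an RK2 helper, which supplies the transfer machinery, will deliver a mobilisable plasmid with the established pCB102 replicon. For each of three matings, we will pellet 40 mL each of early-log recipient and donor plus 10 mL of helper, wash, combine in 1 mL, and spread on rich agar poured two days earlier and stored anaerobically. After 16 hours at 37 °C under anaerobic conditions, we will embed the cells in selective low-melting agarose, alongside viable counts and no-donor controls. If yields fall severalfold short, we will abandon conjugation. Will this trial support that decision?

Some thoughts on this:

Colonies in the selective agarose will represent recipients that received the plasmid, maintained it and survived plating. To abandon conjugation on a low count, we would need that count to reflect the method's limits more than our particular handling.

Poor survival could lower it, but low-melting agarose limits heat injury, and the viable counts would expose major losses from heat or oxygen. Spontaneous resistance would show in the no-donor controls. Plasmid maintenance is also an unlikely obstacle, since pCB102 is established in this host.

Are there enough cells in contact? Ninety mL of early-log cultures should supply roughly ten billion cells, enough to cover a standard plate a few layers deep. But they must stay together. RK2 makes short, rigid pili and transfers far better on a solid surface than in liquid, where mating pairs separate easily. Here we need two successive transfers, from helper to donor and then from donor to recipient, so poor contact can cost us twice.

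That makes the state of the agar important. One mL over a standard plate of about 57 square centimeters is a film nearly 0.2 mm deep, or around a hundred cell lengths. Well-dried agar absorbs that, but plates only two days old, if kept enclosed for anaerobic storage, may have lost little water. The cells could then spend much of the mating suspended in a slurry. That could plausibly cost severalfold in yield, which is exactly our threshold for giving up. All three matings would share the problem, while viable counts and controls would look normal.

As written, then, the trial could support continuing, but a severalfold shortfall would not justify stopping. We should split each mating between the planned plates and plates dried anaerobically until they absorb the suspension promptly, keeping the loading per area equal, and decide from the better yield. We cannot be sure wetness will limit transfer, but the risk is substantial enough to settle within this one trial.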